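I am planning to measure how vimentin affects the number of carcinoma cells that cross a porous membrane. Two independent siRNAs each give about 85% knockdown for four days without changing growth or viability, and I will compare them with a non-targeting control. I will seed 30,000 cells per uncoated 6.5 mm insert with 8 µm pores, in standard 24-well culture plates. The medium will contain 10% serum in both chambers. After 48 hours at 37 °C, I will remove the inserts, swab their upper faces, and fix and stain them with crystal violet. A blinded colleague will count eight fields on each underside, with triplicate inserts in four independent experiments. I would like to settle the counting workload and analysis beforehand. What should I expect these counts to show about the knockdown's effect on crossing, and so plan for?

Vimentin can influence crossing in opposite ways. It supports polarity and force transmission, so losing it often slows carcinoma cells, but it also stiffens them, so losing it may ease passage through a pore. I lean towards fewer cells crossing, though not enough to justify a one-sided test. Your knockdown outlasts the assay if you seed promptly, two siRNAs guard against off-target effects, and unchanged growth and viability make unequal population sizes unlikely. Equal serum on both sides simply means that you are measuring undirected movement.

Will the cells that cross still be on the membrane when you count? Over 48 hours, they have time to emerge, round up to divide, and detach. Beneath them is a culture-treated well containing full serum, where they can settle and grow. When you lift out the insert, you leave those cells behind. Your underside count therefore reflects both crossing and staying attached, and vimentin affects adhesion as well as movement, so you cannot assume that the losses will be equal.

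Imagine that 3,000 cells cross in each condition, but a tenth of the controls and half of the knockdown cells fall off. You would find 2,700 against 1,500 and report a 44% reduction where crossing had not changed. Such losses could even hide an increase. Both siRNAs would agree, and blinding or extra fields would only make the misleading number more convincing. I do not know how much your line sheds, but the present method would never show you.

So expect that underside counts may well fall, without treating that as evidence of less crossing by itself. Keep the plates, collect any floating cells, and count those together with the cells on each well floor. Budget for 288 membrane fields plus 36 lower wells, scale the fields to the whole membrane, and add the compartments. Compare those totals two-sidedly, averaging the triplicates so that your four experiments are the replicates.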